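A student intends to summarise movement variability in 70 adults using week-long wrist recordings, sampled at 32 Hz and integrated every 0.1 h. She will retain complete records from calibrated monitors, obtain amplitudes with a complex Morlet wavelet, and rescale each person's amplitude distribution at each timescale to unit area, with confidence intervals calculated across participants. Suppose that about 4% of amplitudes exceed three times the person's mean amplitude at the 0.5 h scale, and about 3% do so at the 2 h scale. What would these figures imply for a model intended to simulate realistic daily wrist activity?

The model should generate intermittent activity, with quiet stretches and occasional large bursts, at both timescales. Simple Gaussian noise of constant variance would be inadequate.

Such noise gives Rayleigh-distributed complex wavelet amplitudes, of which only about 0.1% exceed three times the mean. The observed 4% and 3% are roughly 35 to 50 times that, and closer to the 5% expected from an exponential distribution. Because each threshold uses the person's own mean, differences in overall activity between people cannot explain the excess. Its persistence at 2 h suggests including sustained bouts of activity and rest, along with sleep and waking. Simulated records, processed identically, should reproduce both percentages within their confidence intervals.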